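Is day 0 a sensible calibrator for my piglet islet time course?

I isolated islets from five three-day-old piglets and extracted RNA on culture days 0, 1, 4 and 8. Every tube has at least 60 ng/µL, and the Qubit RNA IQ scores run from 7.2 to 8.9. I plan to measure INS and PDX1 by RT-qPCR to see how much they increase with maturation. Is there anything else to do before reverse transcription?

Yes, get an RNA integrity number (RIN) for every tube by Bioanalyzer or TapeStation. Presume days 0 and 1 are degraded, around RIN 2 to 3, probably from acinar RNase. IQ can look fine on such RNA even though it amplifies poorly, so later samples may falsely appear upregulated. Compare only groups with similar RIN, ideally 7 or more. If both early days fail, calibrate to day 4, provided it passes. Evidence on IQ is thin, so check it against RIN and reference-gene Ct in your own intact and degraded samples before trusting it alone.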